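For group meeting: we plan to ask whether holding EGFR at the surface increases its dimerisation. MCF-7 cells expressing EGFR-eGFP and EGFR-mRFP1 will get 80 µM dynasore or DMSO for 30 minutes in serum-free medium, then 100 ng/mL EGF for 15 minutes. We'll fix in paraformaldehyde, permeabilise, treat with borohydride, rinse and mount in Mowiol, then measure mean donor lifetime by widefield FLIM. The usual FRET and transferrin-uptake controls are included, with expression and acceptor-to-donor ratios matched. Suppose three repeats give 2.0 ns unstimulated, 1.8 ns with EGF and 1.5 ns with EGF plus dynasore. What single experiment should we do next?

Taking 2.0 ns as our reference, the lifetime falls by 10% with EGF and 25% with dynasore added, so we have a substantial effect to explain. Would the extra drop still appear with no acceptor present? A mean lifetime pools every photon in the donor channel, so a fluorescent drug could lower it without any energy transfer. Our plan doesn't specify drug-treated optical controls, and we can't assume that rinsing removes the compound.

How dynasore actually behaves is something only experiment could establish, and the evidence is sparse. It is broadly fluorescent, can remain after fixation, permeabilisation and borohydride, and can spread through the mountant, pulling apparent eGFP lifetime well below our 1.5 ns. Our apparent gain in dimerisation therefore risks being added light.

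Next we should take donor-only and untransfected cells through the whole protocol with dynasore or DMSO, looking for a shortened donor lifetime and raw signal in and between untransfected cells. Clean blanks would let us pursue the biology. If the drug contributes, we should switch to dominant-negative dynamin. Renormalising to treated donors would be unreliable, since the bias depends on each cell's brightness.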